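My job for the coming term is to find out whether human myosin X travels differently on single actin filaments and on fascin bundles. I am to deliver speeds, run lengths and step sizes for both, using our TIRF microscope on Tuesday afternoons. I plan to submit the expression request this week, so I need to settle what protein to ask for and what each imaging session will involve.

A run appears in a movie when a two-headed motor keeps hold of actin through many successive steps. Molecules that stay in solution mostly add background. What I need, then, is enough walkers to count, which can be far fewer than all the molecules I load.

That matters because my paper estimate is discouraging. A Kd near 0.6 µM for the isolated coiled-coil gives about 2% dimer at 7 nM. Add autoinhibition and an assumed fast off-rate, and I could talk myself out of the native protein. Yet full-length human myosin X does run after fresh dilution, often enough for all three measurements, with no zipper, lipid or cargo. Dimers might persist from the stock, or the small equilibrium population might suffice. My plan works without settling that.

I will request the full-length motor with N-terminal monomeric mWasabi, co-expressed with calmodulin in the baculovirus system, and hold it at about 10 µM.

At each session I will first prepare filament chambers and bundle chambers and bring the stage to 30 °C. My motility buffer will contain 50 mM KCl and 0.5 µM calmodulin at pH 7.0. Just before loading each chamber, I will dilute the stock to 7 nM, which is about 1,400-fold.

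For speeds and run lengths I will film at 1 mM ATP. I should expect events lasting a few seconds, averaging a little under 1 µm on filaments and around 2 µm on bundles, with roughly double the speed on bundles. For step sizes I will drop to 2 µM ATP.

Should my protein glide actin yet give no runs, I can fall back on residues 1–938 joined to a leucine zipper by a flexible 19-residue linker. Its speed and run length match the native motor less closely on single filaments, though, and those are half of my comparison. This week's request will be for full-length protein.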